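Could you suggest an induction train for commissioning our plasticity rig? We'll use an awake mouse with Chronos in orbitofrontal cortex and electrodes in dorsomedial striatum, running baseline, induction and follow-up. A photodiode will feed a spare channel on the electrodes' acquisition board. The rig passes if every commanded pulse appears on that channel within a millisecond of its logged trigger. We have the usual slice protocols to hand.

Clock drift between the light and voltage records would be most people's concern, but yours share one board.

Taking a slice recipe into a living animal would normally make me hesitate, because the biological effect may not come with it. Labs report mixed success, and anyone relying on plasticity must check it in their own preparation. In your pathway, limited evidence says theta-burst and 5 Hz do almost nothing, while minutes at 60 Hz cause strong depression.

For that to mislead you, however, your verdict would have to depend on the brain's response. Yours depends on a photodiode, which reads the same whether or not any synapse changes.

So use ordinary theta-burst, which exercises rapid triggering well: four pulses at 50 Hz per burst, ten bursts at about 10 Hz, repeated ten times. Count 400 induction flashes, compare every onset with its trigger, and pass the rig if all meet your tolerance.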